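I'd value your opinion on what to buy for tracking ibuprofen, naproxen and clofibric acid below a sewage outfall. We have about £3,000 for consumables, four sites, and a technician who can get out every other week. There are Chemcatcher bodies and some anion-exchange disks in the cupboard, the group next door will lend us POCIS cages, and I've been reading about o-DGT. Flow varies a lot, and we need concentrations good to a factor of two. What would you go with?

I would go with o-DGT. Its diffusive gel largely controls uptake, so it is much less sensitive to flow than POCIS or Chemcatcher and gives you the best chance of staying within a factor of two.

Buy samplers with an HLB binding gel and an agarose diffusive layer about 0.8 mm thick, and deploy them in duplicate for 14 days. Four sites plus a field blank need nine per round, or 54 over twelve weeks. Subject to quotes, and assuming in-house LC-MS/MS, I would allocate the money like this:

- About £1,500 goes on samplers, including a pilot and spares.
- Around £800 covers native and labelled standards, which matter because effluent suppresses ionisation.
- The remaining £700 buys solvents, SPE cartridges for grab samples and temperature loggers.

Calculate concentrations from published diffusion coefficients for your gel, corrected for temperature. At the slowest site, deploy two or three gel thicknesses together once to estimate the boundary layer. Ask the supplier for uptake data at your river's pH, since HLB holds these acids less strongly when they are ionised.

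The main drawback is sensitivity. At roughly 10 to 15 mL per day, water containing 10 ng/L yields only about 2 ng in a fortnight, so clofibric acid may be hard to quantify. Run one pilot round at your most and least contaminated sites, with grab samples at deployment and retrieval, before placing the full order.

The alternatives each have a place:

- POCIS is better if the pilot collects too little, as it generally samples several times faster. You would need to calibrate it on site to approach your accuracy target.
- Your Chemcatchers are cheapest for screening, but need calibration too, and early equilibration or competing anions in effluent can cut short linear uptake on those disks. For fortnightly visits, cover them with polyethersulfone membranes, since bare Empore anion-exchange disks can start deteriorating after about a week in fast water.

Borrow the cages anyway to protect the o-DGTs, and mount them below the lowest expected water level, far enough downstream for the effluent to have mixed.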